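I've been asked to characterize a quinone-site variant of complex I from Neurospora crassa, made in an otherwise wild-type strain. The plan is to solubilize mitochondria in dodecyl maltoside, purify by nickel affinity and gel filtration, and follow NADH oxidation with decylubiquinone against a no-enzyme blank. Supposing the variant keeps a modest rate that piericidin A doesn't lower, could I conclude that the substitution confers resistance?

I would be assigning a whole signal to one source, with a control that lacks everything the sample brings along. Any passenger that adds to the signal then gets counted, and matters most when the real contribution is small. Gut fermentation work has this trouble: food digests carry acids into cultures despite dialysis, and subtracting a water control makes those acids look like bacterial products.

My possible passenger is NDH2, the alternative NADH dehydrogenase, which Neurospora has. It reduces the same quinone and is insensitive to piericidin. In Yarrowia it can persist through both these columns, to a different extent each time. I can only suspect that here, but a dead variant plus NDH2 would give exactly the supposed result. So I couldn't claim resistance, or even activity.

I'll use 200 µM deamino-NADH, which NDH2 essentially cannot oxidize, with and without 1 µM piericidin, and keep parallel NADH wells. Insensitive activity confined to NADH would implicate NDH2. A deamino-NADH rate matching inhibited wild type is background, and I won't scale it by enzyme content. Only if the rate with piericidin clearly exceeds that baseline will I consider resistance and titrate the inhibitor.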